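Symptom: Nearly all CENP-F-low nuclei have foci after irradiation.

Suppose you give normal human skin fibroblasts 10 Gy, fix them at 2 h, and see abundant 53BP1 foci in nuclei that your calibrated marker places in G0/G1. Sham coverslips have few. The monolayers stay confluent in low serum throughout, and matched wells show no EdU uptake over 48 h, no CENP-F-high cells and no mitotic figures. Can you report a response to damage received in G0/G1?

Writing these foci off as inherited would throw away a valid result. Inheritance is a concern in proliferating fibroblasts, where a cell irradiated in G2 or mitosis can divide during a 2 h recovery. Its daughters then stain as G1 while carrying damage from before they were born. Such cultures call for a parallel sample with mitosis blocked from before exposure until fixation.

Your monolayers are verified as nondividing. Two days without EdU uptake, together with the absence of G2 and mitotic cells, show that no parents are available to supply new daughters. The phase you see at fixation is therefore the phase that was irradiated, and nocodazole would have no divisions to stop.

Score the coverslips in the normal way. Apply the calibrated CENP-F cutoff, count 53BP1 foci with identical settings in irradiated and sham nuclei, and subtract the sham mean within each independent experiment. Report the excess as a response to damage received in G0/G1.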